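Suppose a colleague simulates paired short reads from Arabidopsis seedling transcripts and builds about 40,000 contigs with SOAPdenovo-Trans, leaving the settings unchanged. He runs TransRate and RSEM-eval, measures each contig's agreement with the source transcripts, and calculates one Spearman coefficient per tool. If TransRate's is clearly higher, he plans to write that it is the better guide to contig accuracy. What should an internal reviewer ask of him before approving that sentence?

The reviewer should ask whether the lead survives removal of the bottom-scored contigs. In this type of assembly, some accurate contigs receive bottom scores. Including the bottom group can roughly halve one correlation while hardly altering the other, and it puts RSEM-eval behind TransRate. His single comparison cannot show that dependence, and checking takes minutes.

First, he should confirm the accuracy measure. A workable one matches contigs to true transcripts by reciprocal best BLAST hit. Precision P is the fraction of contig bases correctly matched, recall R is the fraction of transcript bases recovered, and F = 2PR/(P + R). He should say how he treats unmatched contigs.

Second, he should plot each score against F and count the contigs in each bottom band. The first rule to try is the minimum score for TransRate and zero or below for RSEM-eval, provided the plots agree.

Third, and most important, he should calculate four correlations: each tool on all contigs, and each tool after removing contigs flagged by either. Removing the same rows keeps the contest fair.

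Fourth, for each set he should resample whole rows with replacement and recalculate the difference between tools, giving a paired bootstrap interval. The manuscript needs these intervals, the rule and the counts. It must never show only the filtered figures, which are selected on the scores being tested.

Fifth, he should look at the flagged contigs. If the reference shows that they really are inaccurate, the full correlation is the right measure. If some are accurate, he should not simply call them redundant, because the reason for their scores is unresolved. Containment in a longer contig that took their reads supports redundancy, whereas unique sequence with a few reads points to low coverage.

The reviewer should approve the sentence if ranking and gap hold, or if the bottom scores are correct calls. Otherwise he must present both analyses and write that the comparison depends on the bottom-scored contigs.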